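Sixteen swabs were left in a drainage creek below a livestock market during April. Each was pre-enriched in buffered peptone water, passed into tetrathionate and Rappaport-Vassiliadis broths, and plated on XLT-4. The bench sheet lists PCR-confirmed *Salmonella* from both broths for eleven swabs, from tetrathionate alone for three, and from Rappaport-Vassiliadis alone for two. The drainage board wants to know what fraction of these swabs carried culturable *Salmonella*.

A swab is recorded as positive only if its *Salmonella* grows in pre-enrichment, comes through a selective broth, and forms a colony. Cells from surface water sometimes fail in both broths while remaining culturable in the pre-enrichment. That is why a swab with two negative broths needs its pre-enrichment streaked directly onto XLT-4 before it is scored.

Let N be the number of swabs, B the number positive in at least one broth, and D the number positive only on a direct plate. The usual estimate is B/N, and the fuller one is (B + D)/N. Since D can come only from broth-negative swabs, it cannot exceed N − B.

Here B = 11 + 3 + 2 = 16, and N is also 16. No swab failed in both broths, so D must be zero, and further plating could not change any call. The ordinary calculation stands. Report that 16 of 16 April swabs, or 100%, carried culturable *Salmonella*.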